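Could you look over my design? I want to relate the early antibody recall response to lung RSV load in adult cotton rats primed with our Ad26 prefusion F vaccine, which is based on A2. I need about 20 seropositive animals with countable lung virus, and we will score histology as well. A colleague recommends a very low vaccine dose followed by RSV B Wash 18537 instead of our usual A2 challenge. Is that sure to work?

Yes, in this animal and with this vaccine, that combination gives you seropositive animals with culturable lung virus. It does so in only a share of them, so you must budget for that. A2 would give you almost none. Going from 10⁵ to 10⁶ pfu of A2 does not rescue the design, and it tends to worsen alveolitis in vaccinees and controls alike.

1. Give one intramuscular dose of 2×10⁵ viral particles. The useful range extends to 6×10⁵, but the low end gives more breakthrough. Dose matters as much as strain, because from 10⁶ particles upward even B Wash is rarely cultured from seropositive lungs.
2. Expect roughly half the animals to be both seropositive and infected at 2×10⁵, and a fifth at 6×10⁵. Getting 20 therefore takes about 40 or 100 animals, respectively.
3. Include mock-vaccinated, previously infected and formalin-inactivated RSV controls.
4. Measure antibodies at week 7, then give 10⁵ pfu of B Wash intranasally. Use this bleed to assign serostatus and as your recall baseline.
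5. Five days later, take serum and collect lungs for plaque assay and histology. Whether recall is measurable that early is a separate question, which paired sera from your first few animals can answer.
6. Sort vaccinees into seronegative infected, seropositive infected and seropositive protected groups. One reasonable analysis compares each separately with the controls. Score the protected lungs too, since enhanced disease has been reported without culturable virus. Any safety claim would also need a broad range of vaccine doses.

If you were tied to A2, you could add lung NS1 RT-qPCR normalized to beta-actin, calling positives above the geometric mean of naive, uninfected animals plus 10 standard deviations. That finds RNA in many plaque-negative lungs, but it does not demonstrate infectious virus.

Since you need countable virus, vaccinate about 45 animals at 2×10⁵ particles to leave a margin, and challenge with B Wash.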